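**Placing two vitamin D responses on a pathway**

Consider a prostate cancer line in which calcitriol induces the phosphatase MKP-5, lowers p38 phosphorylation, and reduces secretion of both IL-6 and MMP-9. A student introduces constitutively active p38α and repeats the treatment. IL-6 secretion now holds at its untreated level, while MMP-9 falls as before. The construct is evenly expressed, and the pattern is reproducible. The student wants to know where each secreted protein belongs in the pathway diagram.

The recovery of IL-6 seems to prove that the construct works and that MMP-9 lies outside p38 control. Yet it validates the construct only for outputs of p38α. MKP-5 also inactivates p38β, so anything that depends on p38β would stay suppressed. Test this division of labor before adding a pathway.

1. Establish which p38 isoforms are present and which lose activity with calcitriol.
2. Without calcitriol, apply two unrelated inhibitors that cover those isoforms. If both lower MMP-9, suspect another isoform.
3. During treatment, knock down the vitamin D receptor and MKP-5 in turn. Weaker suppression places MMP-9 downstream, although MKP-5 also acts on JNK.
4. Most importantly, knock down each isoform separately, verify that the others are spared, and measure both proteins. Look for IL-6 following p38α and MMP-9 following a relative. Combine knockdowns if none works alone.
5. Express the implicated isoform in active form during treatment.

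Favor another pathway if verified inhibition of the family leaves MMP-9 unchanged, or if restoring every relevant isoform fails. Until then, report only that p38α was insufficient.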